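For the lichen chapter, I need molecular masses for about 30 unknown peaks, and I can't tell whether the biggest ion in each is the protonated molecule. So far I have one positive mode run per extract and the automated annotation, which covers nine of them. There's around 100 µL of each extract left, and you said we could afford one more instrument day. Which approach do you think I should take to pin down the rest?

I'd spend the day mainly on negative mode, using the same column and gradient so the peaks line up. Most lichen phenolics ionize well as [M-H]-, and a partner 2.015 below your positive ion is strong evidence that it is [M+H]+. A gap of 23.997 means it is [M+Na]+.

Beforehand, inspect the raw spectra of the 21 unassigned peaks by hand for co-eluting ions 21.982 (sodium), 37.956 (potassium) or 17.027 (ammonium) above a candidate [M+H]+, and for dimers. Check the nine automated calls too. If partners are in the spectra but not your feature table, revisit peak picking, since annotators like CAMERA need two related ions to infer a mass. On centroided TripleTOF data, XCMS centWave's default intensity prefilter can drop weak adducts while keeping the main ion. It may be harmless on other instruments, so if you use centWave, compare a rerun with prefilter = c(0, 0).

On the day, run a blank and each extract in negative mode, then repeat both polarities with the cone or fragmentor voltage roughly halved. Depsides cleave readily in the source, so the biggest ion is often a fragment, and the intact molecule should gain relative intensity under gentler conditions. Use any remaining time for MS/MS on the doubtful candidates, to see whether they yield the smaller ions. At 2 to 5 µL per injection you have plenty, so put 30 µL in vial inserts and freeze the rest.

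For peaks that stay silent in negative mode, such as terpenoids, post-column addition of dilute sodium acetate can reveal [M+Na]+. Do that last, because sodium lingers. Accept a mass when two ion species agree within about 5 ppm, check it against known compounds for the genus, and report the others as tentative.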